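When unlike contributions are merged, the dominant ones can drown out the one you want.

In movement research, a person's rate of correcting errors comes out too low if estimated across an entire session. Large mistakes made while learning the task overwhelm the later, steady trials, which need their own analysis.

In the retina, a flickering bar stimulates many of a neuron's inputs together. Models indicate that their combined signal can hide differences in the area each one watches, so inputs should be mapped individually.

**Exercise**

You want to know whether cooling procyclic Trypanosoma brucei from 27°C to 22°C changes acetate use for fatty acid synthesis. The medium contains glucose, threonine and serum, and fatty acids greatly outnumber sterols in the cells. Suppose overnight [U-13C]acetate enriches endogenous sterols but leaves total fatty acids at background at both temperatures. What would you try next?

**Solution**

The readout merges molecules with different histories, and those that took no part pull it towards baseline. Fresh fatty acids correspond to the steady trials or one retinal input, while stored and imported lipid dominates the sum. Calling synthesis absent, or insensitive to temperature, would be unjustified.

Under standard conditions, fatty acids take in about as much acetate as sterols despite that flat reading. Their abundance probably sinks the label into natural 13C. Unlike trials, identical molecules cannot be sorted afterwards, so switch to 14C, whose background is negligible.

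At each temperature, label 10^8 cells for 16 hours in 5 ml with 4 mM acetate and 10 µCi of [1-14C]acetate. Transesterify the lipid extract, resolve it by thin-layer chromatography, and compare acetate retained in the methyl ester band per hour per cell.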